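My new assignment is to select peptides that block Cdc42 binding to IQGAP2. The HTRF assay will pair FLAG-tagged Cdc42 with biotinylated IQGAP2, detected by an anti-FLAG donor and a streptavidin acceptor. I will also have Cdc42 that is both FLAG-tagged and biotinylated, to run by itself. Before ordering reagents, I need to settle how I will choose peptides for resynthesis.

Ordinarily I would strike off any peptide that dims the doubly tagged Cdc42, but that control contains the very protein I hope to hit. In the GST/His assay for Cdc42–IQGAP1, that rule loses some compounds that disrupt the native complex and spare the tags alone. My partner, tags and molecules differ, so I will have to find out whether it happens here.

I need an unrelated carrier bearing FLAG and biotin. I can start it and the doubly tagged Cdc42 at 100 nM, check that both give a usable signal, and titrate peptides with the same detection reagents and buffer. Peptides that dim the carrier at similar doses go. Those that dim neither stay.

Any that dim only Cdc42 earn a direct binding experiment, with Cdc42 beside an unrelated protein tagged and labelled the same way. I will favour peptides that give a dose response with Cdc42 alone and demote those affecting both equally.

The FLAG–biotin carrier goes on today's order, and no peptide gets struck off before I have run it.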